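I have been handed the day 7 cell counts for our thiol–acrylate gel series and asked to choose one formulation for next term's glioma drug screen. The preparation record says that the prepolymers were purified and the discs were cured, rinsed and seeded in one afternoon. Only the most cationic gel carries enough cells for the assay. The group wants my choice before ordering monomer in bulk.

Curing and seeding in one afternoon left little time for anything to diffuse out. My apparent winner may simply have enough charge to offset leftover polymer or solvent, so I could be rejecting usable gels. Before ordering, I will dialyze cured discs of each recipe for several days with daily water changes, then seed them alongside rinsed ones, all disinfected alike. If neutral and weakly charged gels rise to match the leader by day 7, they rejoin my shortlist. I cannot assume they will, since the effect is little tested and no residue has been identified.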